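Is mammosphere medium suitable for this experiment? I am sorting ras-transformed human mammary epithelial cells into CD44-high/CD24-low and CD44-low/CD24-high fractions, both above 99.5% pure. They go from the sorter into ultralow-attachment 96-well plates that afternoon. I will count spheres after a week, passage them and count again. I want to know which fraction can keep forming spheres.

Yes, use it as planned. That medium causes trouble when people expand sorted fractions on adherent plastic for a later comparison. There, stem-like cells throw off epithelial CD24-high cells within a couple of weeks and the non-stem culture is lost, so supplemented medium with 10% serum is the better choice for that job.

Your cells go directly into ultralow-attachment wells. They have no period of attached growth in which to drift, and their ability to survive and grow in suspension is exactly what you are measuring.

Seed 5,000 viable cells per well, leave them for seven days, count, then dissociate and reseed. Apply one size threshold to both fractions so that small clumps are not scored as spheres. The CD44-high/CD24-low cells should make spheres again, whereas the others should manage only tiny aggregates. Poor growth in those wells is an expected readout and gives you no reason to add serum.

These fractions do not behave identically in every lab, so check starting viability, include parental wells and repeat with an independent sort.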